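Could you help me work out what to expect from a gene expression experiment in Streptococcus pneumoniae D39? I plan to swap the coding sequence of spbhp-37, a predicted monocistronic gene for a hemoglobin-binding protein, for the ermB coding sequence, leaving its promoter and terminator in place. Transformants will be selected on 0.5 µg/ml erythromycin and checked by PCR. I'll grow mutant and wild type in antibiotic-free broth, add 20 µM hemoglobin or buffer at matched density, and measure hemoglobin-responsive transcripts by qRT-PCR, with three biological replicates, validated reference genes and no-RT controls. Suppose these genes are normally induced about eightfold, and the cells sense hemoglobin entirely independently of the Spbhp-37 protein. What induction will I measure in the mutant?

You should measure about eightfold induction in the mutant, the same as in wild type within qRT-PCR error. If sensing is entirely independent of Spbhp-37, removing the protein leaves the signal and its downstream response intact.

The replacement could mislead you if it disturbed neighbouring genes, but a coding-sequence swap in a predicted monocistronic unit, with its promoter and terminator retained, makes polar effects unlikely. Growth without erythromycin avoids drug-induced expression changes, and comparing hemoglobin with buffer within each strain cancels modest baseline differences. Expect a normalised shift of roughly three cycles in both strains for your responsive genes, apart from spbhp-37 itself, whose coding sequence will be absent from the mutant.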